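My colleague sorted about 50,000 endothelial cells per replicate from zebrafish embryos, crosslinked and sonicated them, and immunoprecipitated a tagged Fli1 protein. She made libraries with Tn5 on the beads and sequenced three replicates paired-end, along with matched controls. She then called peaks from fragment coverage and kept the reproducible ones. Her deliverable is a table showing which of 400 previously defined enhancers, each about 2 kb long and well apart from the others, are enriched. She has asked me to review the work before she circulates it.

Her approach is sound, and she can keep these libraries.

On-bead tagmentation causes trouble when a binding coordinate is inferred from strand-specific 5′ ends. That inference needs forward ends to the left of the crosslink and reverse ends to the right. Tn5 can put both kinds on both sides and favor longer inserts, spreading signal over hundreds of bases. For such a job I would ask for adapters ligated to the sonicated ends.

Her table, however, scores separate 2 kb enhancers by fragment coverage. It never pairs strand peaks or chooses between neighboring motifs, and a fragment counts toward its enhancer whichever way its reads point. With so few cells, the simpler preparation is a sensible choice.

I would sign off after the ordinary steps:

1. Align the read pairs, retain properly paired reads with confident mappings, and remove PCR duplicates. Check that enough distinct fragments remain, since low input can limit library complexity.
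2. Build coverage from whole fragments, using the span of each pair.
3. Call enriched regions in each replicate against its control. Confirm that the controls were also tagmented, because Tn5 has sequence preferences that affect coverage.
4. Exclude known artifact regions and keep peaks supported across replicates.
5. Intersect those peaks with the 400 enhancers, applying one overlap rule throughout.
6. Inspect a few strong, borderline and negative enhancers in a genome browser to confirm that the calls match the tracks.
7. Report each enhancer's coordinates, enrichment over control and replicate support. Label negative entries as not detected, since weak binding can be missed.

She has already done most of this. Once the remaining routine checks pass, the table can go out as a list of enriched enhancers, with no need to sort more cells or remake the libraries.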